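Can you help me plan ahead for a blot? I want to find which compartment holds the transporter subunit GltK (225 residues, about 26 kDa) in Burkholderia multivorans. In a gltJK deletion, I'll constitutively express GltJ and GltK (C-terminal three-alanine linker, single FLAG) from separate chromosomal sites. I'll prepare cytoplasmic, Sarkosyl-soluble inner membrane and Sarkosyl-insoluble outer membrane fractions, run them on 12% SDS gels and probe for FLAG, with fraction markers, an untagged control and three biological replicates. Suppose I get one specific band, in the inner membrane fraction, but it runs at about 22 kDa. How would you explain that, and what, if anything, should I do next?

I'll start with the size of the discrepancy. The linker and FLAG add about 1.2 kDa, so I expect roughly 27 kDa, and a 22 kDa band is running about a fifth light. GltK is a small, hydrophobic ABC transporter permease with several membrane-spanning helices. Such proteins bind SDS differently from soluble markers and can retain compact helical structure, so they commonly run fast, by roughly 10 to 30%. This shift sits comfortably in that range.

Could it be truncated instead? Detection requires the C-terminal FLAG, so cleavage or an internal translation start would have to remove about 45 residues from the N-terminus, probably including much of the first transmembrane helix. These permeases don't normally have a cleaved signal peptide, and proteolysis would have to be both precise and nearly complete to leave one band with no full-length protein. An internal start would likewise have to displace the normal one almost entirely. Neither is impossible, but nothing here points to them, and ordinary migration already explains the whole difference.

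I also consider whether the antibody could be seeing another protein, but absence of the band from the untagged control deals with that. Provided the fraction markers separate properly, its location is just what I'd expect for this subunit.

I'd read the band as full-length GltK-FLAG in the inner membrane, migrating fast because it is a hydrophobic membrane protein. No further experiment is needed for the localization. Show the blot with its controls, state the predicted mass of about 27 kDa and apparent mass of about 22 kDa, and note that the difference is consistent with the usual behaviour of multipass membrane proteins on SDS gels.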